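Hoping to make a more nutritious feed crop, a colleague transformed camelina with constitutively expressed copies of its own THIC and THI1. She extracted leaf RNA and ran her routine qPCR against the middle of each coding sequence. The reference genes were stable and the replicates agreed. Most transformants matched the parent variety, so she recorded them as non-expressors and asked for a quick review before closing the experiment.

The added genes came from camelina itself, so her primers cannot tell them from the resident copies. A drop in resident transcript could hide a working transgene. Arabidopsis seedlings with both transgenes can have ordinary totals and more than tenfold extra free thiamin. Native repression is the apparent cause, acting through a riboswitch for THIC and an unknown route for THI1, which has no riboswitch. That explanation is indirect, and camelina may behave differently.

Her record should read, "Transgenes may be active and thiamin substantially elevated, pending measurement." She should keep the plants and assay a construct-specific part of each transcript, with the parent as a negative control. Assaying untranslated regions present only in the resident copies would reveal any repression.

From tissue harvested alongside the RNA samples, she should quantify free thiamin and its mono- and pyrophosphate by LC–MS/MS, reporting each and their molar sum. Silencing becomes likely if transgene transcripts are missing and metabolites match the parent. Any claim about feed value also requires measurements in seed.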